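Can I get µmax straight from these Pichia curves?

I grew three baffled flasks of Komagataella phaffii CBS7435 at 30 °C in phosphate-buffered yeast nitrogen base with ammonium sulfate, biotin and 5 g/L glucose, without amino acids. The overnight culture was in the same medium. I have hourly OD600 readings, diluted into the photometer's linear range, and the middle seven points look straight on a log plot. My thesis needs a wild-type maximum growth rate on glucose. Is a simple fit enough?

Best answer: Yes. For each flask, regress the natural log of blank-corrected OD against time in hours, using only that straight stretch. The slope is µ, and the doubling time is ln(2)/µ. Leave out the lag and the bend as glucose runs low, since both pull the slope down. Give the mean and standard deviation of the three slopes, together with the strain, medium and temperature.

The thing I checked before answering was your strain name. Many people who say "wild-type Pichia" mean X-33, which descends from the histidine auxotroph GS115 and still has a faulty His4, with glycine replacing cysteine 557. It grows slowly in medium like yours, so it needs histidine in both the overnight and the measured culture to reach its maximum. It also carries over 70 other mutations, which makes it a poor reference even when supplemented.

You used CBS7435, also called Y-11430. That is the unmutagenized ancestor, and its HIS4 is intact. You have no reason to add histidine or repeat the flasks, so go ahead and fit them.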